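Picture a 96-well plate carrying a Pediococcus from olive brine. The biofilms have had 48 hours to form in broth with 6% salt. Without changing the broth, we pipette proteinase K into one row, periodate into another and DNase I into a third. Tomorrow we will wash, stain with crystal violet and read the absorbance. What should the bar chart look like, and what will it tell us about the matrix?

Begin by allowing every bar to go up as well as down. Protease and periodate can increase staining, perhaps because a slackened layer stays put and soaks up more dye. DNase may give the only drop, since neither this age nor this salty broth rules out an accessible DNA scaffold. That pattern rests on little evidence, and strains differ. So subtract the blanks, divide each treatment by its exact buffer control, and use a two-sided test. A short bar implicates that polymer. A tall bar calls for attached cell counts, because colour alone cannot establish growth.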